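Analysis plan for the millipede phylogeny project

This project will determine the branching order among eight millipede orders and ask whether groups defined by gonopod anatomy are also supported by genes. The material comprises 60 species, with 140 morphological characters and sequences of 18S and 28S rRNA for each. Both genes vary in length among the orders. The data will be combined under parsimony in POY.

A quick run on wholly unaligned fragments could overstate molecular agreement with gonopod anatomy, because the alignment can adjust to the morphological tree even when costs are equal.

We will therefore align by secondary structure first, confirming stems with compensatory substitutions. Regions secure across all species will be entered as prealigned, with their gaps as a fifth state. Direct optimization will be confined to ambiguous regions, entered separately, with variable stem tips joined to their loops. Alternative structures and insertions in different helices will never share fragments. Each helix's presence will be scored once, and nucleotides of unmatched novel helices omitted.

The combined search will use equal costs and a morphological weight of one, with Bremer support reported.

Because this procedure has limited validation and can lock in structural errors, we will also analyze fixed sites, all sequences and morphology individually, and repeat the combined search unconstrained. We will flag strong molecular clades that disappear when morphology changes the implied alignment. Shorter unconstrained trees will receive no preference.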